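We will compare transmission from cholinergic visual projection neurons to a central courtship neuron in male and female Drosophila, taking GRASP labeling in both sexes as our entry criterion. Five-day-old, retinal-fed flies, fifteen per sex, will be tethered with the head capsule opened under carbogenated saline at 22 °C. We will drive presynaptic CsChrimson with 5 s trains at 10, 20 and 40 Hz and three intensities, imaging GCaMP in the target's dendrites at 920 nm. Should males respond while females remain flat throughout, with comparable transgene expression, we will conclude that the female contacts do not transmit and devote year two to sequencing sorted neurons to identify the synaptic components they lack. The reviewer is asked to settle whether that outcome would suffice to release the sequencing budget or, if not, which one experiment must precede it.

Comparable expression and shared retinal feeding make a simple failure of CsChrimson in females unlikely, and nine stimulus combinations argue against an unlucky choice of drive. Saline, temperature and stray activation by the imaging laser are common to both sexes. Fifteen flies should also be ample for an all-or-none difference, so I would believe the dimorphism. GRASP, though, cannot tell me whether the postsynaptic cell receives a current.

What troubles me is that the male response validates your readout only in a male neuron within a male circuit. Courtship neurons can differ between the sexes in both excitability and inputs. A five second train across a visual population gives plenty of time to recruit other cells, so females could have a working cholinergic synapse whose effect is cancelled by parallel inhibition. Stronger stimulation need not uncover it, because inhibition could grow with excitation. The female cell might also depolarize without admitting enough calcium to see, or the male signal might arrive largely through an excitatory relay. None of these is established, but each could give your exact result with no synaptic component missing. Sequencing would hardly expose the mistake, since it would probably return sex differences regardless.

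Puffing on acetylcholine would show that the female cell can produce a signal, but would bypass the contacts. Imaging in picrotoxin would test some of the inhibition, yet another flat trace would remain ambiguous. You need the synaptic current itself, with the intervening circuit silenced.

I am confident that the imaging outcome alone should not release the budget. First make whole-cell voltage-clamp recordings from the target in both sexes while driving the terminals in tetrodotoxin, with 4-aminopyridine to support release. Confirm that any evoked current is blocked by a nicotinic antagonist. Fund the sequencing if males show a direct current and healthy female cells do not. If females show one too, their contacts transmit, and year two should address why that input yields no calcium signal.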